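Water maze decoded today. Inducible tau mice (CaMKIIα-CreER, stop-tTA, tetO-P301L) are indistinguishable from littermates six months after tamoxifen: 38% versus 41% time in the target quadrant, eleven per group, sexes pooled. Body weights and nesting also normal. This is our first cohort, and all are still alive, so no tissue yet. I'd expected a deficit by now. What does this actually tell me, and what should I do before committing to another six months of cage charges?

It tells you there is no large spatial memory deficit at this age, but little about tau, because you don't yet know that these mice express it. I'd check that now. Both groups appear to have learned, given chance at 25%, and eleven per group only reliably detects differences of about 1.25 standard deviations.

My first suspicion is weak, patchy or absent expression. Tamoxifen may recombine only some neurons, and a stop-tTA allele can drive much less expression than CaMKIIα-tTA, or none in a new cross. Look up which allele you have: ztTA can fail outright with this driver despite its strong promoter, though that may depend on the responder. Next is that tau is present but needs longer. If your expectation comes from rTg4510, those mice express roughly thirteen times endogenous levels from early life, and insertion effects, including Fgf14 disruption, contribute to their phenotype. A subtle deficit missed by the probe trial comes third.

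This week, confirm genotypes and that the chow is doxycycline-free, then take three induced mice, covering both sexes, and two controls, ideally carrying the responder without Cre to measure leak. Blot hippocampus and cortex from one hemisphere for human tau (HT7 or Tau13) and total tau, alongside a known positive brain. Fix the other for human tau, AT8 and MC1 staining. Use spare induced animals if you have any. Meanwhile, look at acquisition curves, platform proximity and swim speed, plotted by sex, treating any differences as exploratory.

If tau is absent or sparse, stop ageing the cohort and check stop cassette excision and tTA RNA. Poor excision calls for better tamoxifen delivery, while good excision with little tau points to the tTA line or responder. Crossing the responder to CaMKIIα-tTA separates those and, with doxycycline until adulthood, gives you a fallback model. If ztTA is at fault and you need Cre control, try ROSA-LNL-tTA, but measure tau before ageing more mice, as expression may be modest.

If tau is widespread with early pathology, keep going and retest at nine to twelve months after induction, using a new platform position and reversal learning. If it is widespread but modest, with no pathology, I'd keep only a few for later histology and put the money into a stronger model.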